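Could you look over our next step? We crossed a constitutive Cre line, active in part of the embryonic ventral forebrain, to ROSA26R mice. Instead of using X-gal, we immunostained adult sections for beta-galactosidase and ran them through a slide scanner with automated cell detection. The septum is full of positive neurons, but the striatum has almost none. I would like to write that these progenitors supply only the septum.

Verify recombination before excluding the striatum. Confirm that Cre acts efficiently before striatal neurons are born, and remove any leftover neomycin cassette. Suitable drivers let ROSA26R label most adult forebrain neurons, so suspect yours first.

Your scanner also needs descendants to keep expressing lacZ. Labs disagree about that reliability: qualitative evidence suggests unexplained gaps in Fgf8-CreER and Fgf17-CreER lineages. Test yours by crossing separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but misses progenitors, and scanning matched adult sections. Tau-only label points to a ROSA26R false negative. Meanwhile, write "no striatal contribution detected."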